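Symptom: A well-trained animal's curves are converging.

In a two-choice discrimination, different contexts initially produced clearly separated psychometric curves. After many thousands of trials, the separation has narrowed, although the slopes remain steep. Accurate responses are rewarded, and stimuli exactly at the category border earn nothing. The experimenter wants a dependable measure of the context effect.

Move each context's reward boundary to its currently estimated perceptual shift. Withholding reward at the border fails because canceling the illusion still pays everywhere else.

Using informative priors, refit cumulative normal curves jointly after each trial, allowing for lapses. Set their midpoints to P_c + D, the context's perceptual shift plus a common decision bias. Interleaved neutral trials, where P_c is zero, identify D. Score responses against P_c only.

This cannot recover an effect already trained away, so start early. The approach is lightly tested, so verify it on simulated learners.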